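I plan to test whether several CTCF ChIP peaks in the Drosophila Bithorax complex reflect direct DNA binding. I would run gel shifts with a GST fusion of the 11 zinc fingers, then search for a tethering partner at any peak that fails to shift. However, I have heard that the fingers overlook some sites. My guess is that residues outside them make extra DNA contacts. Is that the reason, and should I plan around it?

Yes, plan around it. At some Bithorax sites, full-length GST-CTCF gives a shift where the same mass of fingers gives none, so you could end up seeking a partner for a site that CTCF binds unaided.

Your explanation is possible, but it has not been established. A fingers preparation might instead contain less active protein and detect only strong sites. Using the whole protein helps in both cases.

Express full-length GST-CTCF in bacteria and start with 0.2 μg per reaction, using a labelled 150–250 bp fragment from each peak. Score the gel only if a known site shifts while GST alone and an unrelated probe give no complex. Adding that known site to a fingers experiment would not rescue its negatives, because the fingers do bind some sites.

A shift shows that CTCF can bind the fragment directly in vitro, and your ChIP supplies the separate evidence that it is there in cells. Reserve the partner search for peaks whose DNA stays unshifted with full-length protein.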